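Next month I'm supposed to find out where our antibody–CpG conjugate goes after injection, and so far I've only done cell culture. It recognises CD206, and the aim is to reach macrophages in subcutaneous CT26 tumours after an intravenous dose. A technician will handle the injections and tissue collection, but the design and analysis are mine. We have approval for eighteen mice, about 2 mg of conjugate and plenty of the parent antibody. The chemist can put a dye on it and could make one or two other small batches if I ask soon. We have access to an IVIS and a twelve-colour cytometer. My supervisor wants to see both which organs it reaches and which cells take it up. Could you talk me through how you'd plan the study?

I'd image excised organs by IVIS, then digest the same tissues for flow, so each mouse answers both questions. Ask now for labelled conjugate, parent antibody and isotype–CpG, each with about two Alexa Fluor 647 dyes per antibody. The parent shows what CpG changes, and the isotype shows what depends on CD206. Match the CpG loading, because phosphorothioate CpG can bind cells independently of the antibody. Check free dye removal and binding to CD206-positive and negative cells before injecting. If negative cells stain, test the CpG's contribution by adding 5 µM non-stimulatory phosphorothioate oligonucleotide 15 minutes beforehand.

Use two mice to practise digestion and check signal, one uninjected and one given conjugate. Then use five for conjugate, five for isotype–CpG, four for parent and two for autofluorescence. Randomise when tumours reach 200 to 300 mm³, inject about 50 µg, and collect at 24 hours. One time point keeps the groups usefully large.

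Have the technician take blood, perfuse with PBS, and collect tumour, liver, spleen, kidneys, lungs and draining nodes. Expect substantial liver uptake, because its sinusoidal endothelium expresses CD206. Start alfalfa-free chow two weeks beforehand to reduce background, and compare each organ across groups at identical settings.

For flow on tumour, liver and spleen, use Fc block and stain for viability, CD45, CD11b, F4/80, Ly6C, Ly6G, CD11c, MHC II, CD31 and CD206, using a noncompeting clone. Report background-subtracted median fluorescence per population. Targeting is convincing if conjugate exceeds isotype in CD206-positive tumour macrophages, with little difference in CD206-negative cells. If both conjugates look alike while the parent is selective, suspect uptake through the CpG.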